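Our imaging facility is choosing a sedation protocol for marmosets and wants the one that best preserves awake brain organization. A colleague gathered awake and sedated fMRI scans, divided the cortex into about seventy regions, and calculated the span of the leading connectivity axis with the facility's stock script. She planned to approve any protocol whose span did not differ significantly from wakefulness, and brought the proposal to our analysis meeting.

Rerun the embedding with cosine similarity at 10% density, declared primary in advance, and with normalized angle at 50% and 90%. The stock combination, normalized angle at 10%, can overlook shrinkage in coarse parcellations, so a disruptive sedative might pass. Nonsignificance alone cannot establish preservation. Adjusting alpha is unlikely to help. Require connected graphs, raising density for everyone if necessary, and present sedated-versus-awake effect sizes with intervals under all four settings. This advice is extrapolated from sparse macaque evidence, so see whether the protocols rank consistently before approving one.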